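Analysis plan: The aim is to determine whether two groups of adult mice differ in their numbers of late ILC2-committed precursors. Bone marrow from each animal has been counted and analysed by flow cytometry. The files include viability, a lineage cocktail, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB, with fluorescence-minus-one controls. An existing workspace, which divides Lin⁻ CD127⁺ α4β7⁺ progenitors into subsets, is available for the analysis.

The existing workspace makes α4β7 positivity a condition for every subset, although this integrin declines as IL17RB appears and remains low in late precursors. It would undercount them, and a group difference in α4β7 brightness could look like a difference in cell number.

We will therefore rebuild the hierarchy without that condition. Live Lin⁻ CD127⁺ CD135⁻ singlets will be narrowed to ST2⁻ IL18Rα⁺ events, and the PD-1⁻ IL17RB⁺ quadrant will be scored as late precursors. IL18Rα⁺ cells are retained because the receptor is lost only after ST2 is acquired. The fluorescence-minus-one controls will fix the thresholds, and CD25 will be descriptive only.

For each mouse, the precursor number will equal target events divided by live singlet events, multiplied by the viable marrow cell count. These numbers will be compared between groups.

As a quality check, α4β7 should be lower on the targets than on uncommitted PD-1⁺ IL17RB⁻ progenitors. The loss caused by the old gate is not precisely known, so we will measure it by backgating in each group. Our counts will describe a phenotype, since proof of commitment requires clonal assays.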